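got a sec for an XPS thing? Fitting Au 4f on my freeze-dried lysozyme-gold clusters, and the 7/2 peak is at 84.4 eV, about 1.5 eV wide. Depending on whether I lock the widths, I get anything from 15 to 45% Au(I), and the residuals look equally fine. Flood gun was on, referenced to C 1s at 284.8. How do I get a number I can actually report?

That spectrum probably can't give you a unique Au(I) fraction. Small Au(0) cores shift upward from bulk gold's 84.0 eV into the range of thiolate-bound gold, so your components trade area freely. I'd report: "Au 4f7/2 lies at 84.4 eV (FWHM 1.5 eV), consistent with mixed Au(0)/Au(I), with fits giving 15 to 45% Au(I) depending on width constraints."

To narrow that down:

- Fit both doublets with 3.67 eV splitting, a 4:3 area ratio, one line shape and equal widths. Keep the background consistent.
- Measure a Au(I) thiolate and, ideally, a well-defined thiolate cluster under the same conditions, then use them to constrain positions and widths. This will help most.
- Check C 1s and N 1s for charging tails, and retune the flood gun or use a thinner film if needed. Protein C 1s has several components, so check that amide N 1s lands near 400 eV.
- Compare first and last scans, because X-rays can reduce Au(I). If they differ, sum short scans from fresh spots.

Then quote the constrained value with the range you get by varying the constraints reasonably, since the software's error will be too small. If your conclusion depends on the percentage, Au L3-edge XANES with EXAFS is the best independent check.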